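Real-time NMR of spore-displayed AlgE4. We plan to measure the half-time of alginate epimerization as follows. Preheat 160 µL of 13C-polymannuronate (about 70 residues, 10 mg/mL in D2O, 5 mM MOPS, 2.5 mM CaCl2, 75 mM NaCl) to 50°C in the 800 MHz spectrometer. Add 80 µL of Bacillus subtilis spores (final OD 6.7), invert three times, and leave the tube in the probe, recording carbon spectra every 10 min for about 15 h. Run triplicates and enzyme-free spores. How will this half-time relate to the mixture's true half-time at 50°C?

Your signal comes from dissolved alginate inside the coil, while the enzyme rides on particles, so the first question is whether the two stay together. A spore about 1 µm across, roughly 0.1 to 0.2 g/mL denser than this medium, should sink at roughly 0.2 to 0.5 mm per hour. That is 3 to 8 mm over the run. Assuming a 3 mm tube, your 240 µL stands about 50 mm tall, with the coil reading the middle 20 mm or so. Spores leaving that region are replaced from above until the clearing front arrives, which needs some 15 mm of travel. Alginate diffuses only a few millimetres in this time, so the depleted top and enriched bottom barely affect the reading.

Clumping would change that, since aggregates several micrometres across could clear the coil within hours and make the reaction appear to stall. However, both spores and alginate are negatively charged, and the final calcium concentration is only about 1.7 mM, so I would not assume heavy flocculation in a well-dispersed preparation.

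The product could also drop out of view if calcium gelled it and broadened its lines. But AlgE4 makes mainly alternating MG sequences, which associate much more weakly than G blocks, and these short chains have only about one calcium per twenty residues. The spores offer too little surface to adsorb much of the roughly 6.7 mg/mL polymer. Lost M signal should therefore reappear as visible product.

I expect the measured half-time to be close to the mixture's true half-time at 50°C, provided it spans several 10-minute spectra. Count time from mixing, assign each spectrum to its midpoint, and allow a few minutes for rewarming. Disperse the spores well beforehand, and check afterwards that the coil region is still turbid. A small pellet beneath a cloudy column is expected and harmless.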